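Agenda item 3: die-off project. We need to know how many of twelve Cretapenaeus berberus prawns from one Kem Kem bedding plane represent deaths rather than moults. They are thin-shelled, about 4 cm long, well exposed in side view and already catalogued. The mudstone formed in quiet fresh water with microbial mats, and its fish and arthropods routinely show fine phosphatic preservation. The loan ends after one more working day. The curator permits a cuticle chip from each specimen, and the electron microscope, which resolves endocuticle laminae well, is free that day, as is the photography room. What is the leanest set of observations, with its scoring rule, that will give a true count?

A carcass and a moult differ most in their contents. A 4 cm prawn dies with an abdomen holding several millimetres of muscle, inside a cuticle probably only tens of micrometres thick. A moult contains no muscle. The difference in soft tissue is therefore about a hundred times thicker than anything available in a chip.

The cuticle test relies on inner layers being resorbed before moulting. However, thin, weakly calcified endocuticle can also decay within days to weeks, and mineral replacement can erase its lamination. Missing laminae could thus mark either a moult or a corpse, however good the microscope. Twelve chips would consume the day while risking an undercount of deaths.

Muscle decays quickly too, but it can phosphatise on a similar timescale, especially beneath microbial mats. Routine fine phosphatic preservation in this mudstone makes its survival likely, and thin shells exposed from the side should reveal it. Sediment or mat filling an empty shell could add bulk, but would not reproduce fibres arranged in segmental blocks.

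Articulation alone is insufficient, because quiet water can leave moults nearly intact. A displaced carapace alone is also insufficient, because decay loosens the same junction. Position becomes useful only together with an empty interior. At twenty minutes per specimen, recording both takes four hours.

Photograph all twelve under magnification in direct and raking light, taking no chips. Score fibrous, segmental muscle or other internal organs as a death, an empty shell opened at the carapace–abdomen junction as a probable moult, and anything else as unresolved. Report deaths as a minimum, since decay may have emptied some carcasses. Confidence is high for tissue-bearing specimens and only moderate for moults.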